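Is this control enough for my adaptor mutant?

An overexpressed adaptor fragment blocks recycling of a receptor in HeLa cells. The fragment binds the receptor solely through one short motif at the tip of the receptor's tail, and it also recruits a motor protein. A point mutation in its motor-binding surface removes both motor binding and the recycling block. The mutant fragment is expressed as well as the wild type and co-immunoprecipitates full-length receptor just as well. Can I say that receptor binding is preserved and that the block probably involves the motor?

Most people would check the pull-down with full-length receptor, and here that is the right control. It can mislead when an inhibitor holds its target at two or more sites, because a surviving contact can keep the band present after another is lost. Your receptor has a single binding motif, so there is no second contact to hide such a loss. You also tested the same fragment that you used in the recycling assay. Go ahead and report that the mutant retains receptor association and that the data support a role for motor binding.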